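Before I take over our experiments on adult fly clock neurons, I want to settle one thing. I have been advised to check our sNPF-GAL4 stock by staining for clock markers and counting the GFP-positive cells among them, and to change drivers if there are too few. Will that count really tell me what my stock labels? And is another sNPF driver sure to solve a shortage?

Yes, the count shows what my stock detectably labels. Peptide maps cannot, since at least one line seldom marks the predicted cells. I will use 40xUAS-mCD8::GFP and about five brains of my experimental sex, staining for GFP, PDF and Timeless at zeitgeber time 20.

A different sNPF driver is only worth a try, and would need its own count. Nor will a blank cell prove that my effector is absent. If I find about four s-LNvs and two LNds per side, I will confirm with the effector and continue. If I find next to none, I will start testing replacements.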